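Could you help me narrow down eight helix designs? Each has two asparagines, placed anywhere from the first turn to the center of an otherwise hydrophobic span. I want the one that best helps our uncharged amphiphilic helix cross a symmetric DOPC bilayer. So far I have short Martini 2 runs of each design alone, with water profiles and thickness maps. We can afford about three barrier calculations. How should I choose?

Choose mainly by how many lipid tail beads each design removes from the core. Your central asparagines can ease crossing this way without bringing water in. Hydration peaks at intermediate depth while the barrier generally keeps falling toward the center, so your profiles and maps could favor the wrong helices.

1. Run replicas of every design and polyleucine for at least a microsecond in identical bilayers. Drop designs that stop spanning the membrane.
2. Calculate T, the mean tail bead count within 2.0 nm of the helix laterally and 0.5 nm of the center vertically.
3. Calculate W, the mean water bead count, with corresponding limits of 2.5 nm and 2.0 nm.
4. Plot T(reference) − T(design) and W(design) − W(reference) against depth. Include replica errors, since counts may differ by only a few percent.
5. Take the two strongest depleters, however dry. Let water settle close calls, and go deeper when differences are unresolved.

This ranking is an inference, and other groups have had mixed results. Check it by spending your third calculation on the wettest remaining design.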